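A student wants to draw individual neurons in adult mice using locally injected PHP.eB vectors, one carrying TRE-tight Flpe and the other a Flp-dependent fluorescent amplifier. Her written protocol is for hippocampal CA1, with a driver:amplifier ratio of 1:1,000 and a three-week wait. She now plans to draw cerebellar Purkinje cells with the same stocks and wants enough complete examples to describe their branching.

Question 1: Can she assume her ratio will transfer?

No. Purkinje cells are comparably sparse near 1:30, with about thirty times her driver dose. I'd suspect her mixture would light up too few.

Question 2: How should she choose?

She should compare 1:30, 1:300 and 1:3,000, holding the amplifier and a differently coloured infection marker constant. At three weeks, she counts labelled cells among infected ones and looks for separable arbors.

Question 3: Where should she begin?

My bet is 1:30. She should inject that first and keep it unless another ratio traces better.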